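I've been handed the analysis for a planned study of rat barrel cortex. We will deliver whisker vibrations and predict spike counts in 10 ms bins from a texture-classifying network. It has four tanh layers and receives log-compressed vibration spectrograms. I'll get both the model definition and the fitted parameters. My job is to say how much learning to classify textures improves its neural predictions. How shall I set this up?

An improvement needs a starting point, and I get to manufacture this one. If my way of undoing learning also blocks signals that an untrained system would transmit, I'll be measuring my own interference along with the learning.

I could scramble the fitted weights, which sounds fair because the histogram stays the same. But that histogram is itself a product of training, and is likely to be wider than the initial one. With speech models of auditory cortex, scrambling can drop prediction below a plain spectrogram fit, probably through saturation. I don't know that it does so for whisker data, though tanh units certainly flatten under large inputs. If it does, I'd report that texture learning explains responses that merely track vibration energy.

So I'll build the control from the model definition, with default initialization and, say, five seeds. The spectrogram calculation stays identical, and no fitted parameters or normalization statistics go in. I'll also regress spike counts on those spectrograms, with the same bins and lags. The first untrained layers should score about the same. If they come out far lower, I'll plot their activations and look for stuck or silent units. Only after that check will I report trained minus freshly initialized, with the spectrogram score beside it.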